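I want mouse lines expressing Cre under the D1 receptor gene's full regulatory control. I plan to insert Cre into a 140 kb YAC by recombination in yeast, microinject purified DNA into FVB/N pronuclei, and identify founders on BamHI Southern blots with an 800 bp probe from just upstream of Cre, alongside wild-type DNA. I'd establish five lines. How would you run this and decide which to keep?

Let's draw the 140 kb construct and mark what the Southern actually sees, which is one BamHI fragment beside Cre. If the YAC is mouse-derived, the probe also detects the endogenous D1 gene, so we need the Cre insertion to produce a distinct band size. Given that, wild-type DNA identifies the native band, which also serves as a two-copy reference.

Now let's erase most of the upstream or downstream sequence. As long as that small central fragment survives, we get exactly the same positive band. DNA this long shears during purification and passage through the needle, and can integrate in pieces. Partial integrations are common enough that one or more among five lines would be unsurprising. Such a line might still express in the striatum while lacking distant regulatory elements. Even a multicopy signal only counts the centre.

So we first verify the modified YAC, purify it from a pulsed-field gel, protect it with salt and polyamines, use wide-bore tips and check its size before injection. We use the planned Southern to find carriers, then test for both YAC vector arms by PCR or Southern. Ordinary internal markers would be masked by the endogenous gene, so we need strain polymorphisms or dosage measurements along the insert. Both arms could also come from separate fragments, so for the finalists we establish continuity by pulsed-field Southern with a Cre probe or by long-read sequencing. We do this in F1 offspring, since founders can be mosaic or carry several insertions.

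We keep lines with evidence of at least one full-length copy, a single stably transmitted insertion, preferably low copy number, and Cre expression matching Drd1, with a reporter cross to reveal developmental or germline recombination. Ideally we retain two independent lines that agree. The BamHI blot alone cannot make that selection, so we should generate spare founders and expect to discard some.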